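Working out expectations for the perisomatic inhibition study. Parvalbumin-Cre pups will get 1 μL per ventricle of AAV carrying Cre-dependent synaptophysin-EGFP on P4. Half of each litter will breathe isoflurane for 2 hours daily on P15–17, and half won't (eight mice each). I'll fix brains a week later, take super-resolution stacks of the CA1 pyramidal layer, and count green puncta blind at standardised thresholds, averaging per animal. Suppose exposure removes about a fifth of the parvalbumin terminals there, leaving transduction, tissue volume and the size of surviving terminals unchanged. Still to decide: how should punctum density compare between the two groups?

I'll follow the label from the injection onwards. The virus arrives on P4, before most hippocampal parvalbumin expression, but AAV genomes persist in neurons and can recombine once Cre appears, around the second week. By fixation near P24 there should be enough signal, and transduction is the same in both groups.

Next, where could the protein go? Synaptophysin travels on vesicle membranes and collects in boutons, but some will sit in cell bodies or axonal transport packets. Could those hide the loss? Somatic signal is easily recognised, and packets are generally smaller and dimmer than boutons, which are densely packed in this layer. If roughly a tenth of control puncta were spurious and unaffected by exposure, a 20% loss would still read as 18%. They would have to make up half the count to halve the effect, which seems unlikely.

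Finally, could counting distort things? Fragments of lost terminals should mostly have cleared within a week. Super-resolution limits the merging of neighbours, and unchanged terminal size and tissue volume keep detection and the denominator comparable.

I therefore expect punctum density to be about a fifth lower in exposed mice, or roughly 0.8 times the control value.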